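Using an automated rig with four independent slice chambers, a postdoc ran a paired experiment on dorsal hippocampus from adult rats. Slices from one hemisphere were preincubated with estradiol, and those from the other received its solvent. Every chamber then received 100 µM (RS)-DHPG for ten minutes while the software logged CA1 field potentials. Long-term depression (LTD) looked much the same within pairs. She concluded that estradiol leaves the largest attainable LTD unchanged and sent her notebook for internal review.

Giving every chamber 100 µM is conventional, but it reveals only about half of the attainable LTD. The EC50 is roughly 120 µM in dorsal CA1 and 70 µM in ventral CA1, so the response at this dose depends strongly on sensitivity. A lower ceiling combined with greater sensitivity could look like no effect. Pairing reduces variation between animals but cannot resolve that ambiguity.

First, she should extend the concentrations. Each pair of slices should get one ten-minute exposure to vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM, rotated among chambers. A reduced design with one dose should use about 1 mM, although that cannot demonstrate a plateau.

Second, she should order enough drug for all the reservoirs. Each 20 mL at 1 mM takes about 3.7 mg. Making it fresh in saline avoids dilution by aqueous stock, and the pH needs checking.

Third, both hemispheres should be cut identically, with pairs matched among the first four or so complete dorsal slices, since LTD varies along the hippocampus.

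Fourth, she should program input/output runs from one to ten times threshold at baseline and after 40 minutes of washing. The gradient of EPSP slope against fibre volley amplitude corrects for recruitment, and percentage LTD is 100 × (1 − washout gradient / baseline gradient).

Fifth, she should fit each condition with LTD = maximum × C^h / (EC50^h + C^h), letting the slope h vary, with C as concentration. Separate extra sum-of-squares F tests, in a model that allows for rat, then address the maximum and the EC50.

Finally, she must verify the top of each curve, because support for these concentrations is slim and comes from a different setup. LTD should be similar at 1 and 3 mM, with a narrow interval around the fitted maximum. Millimolar selectivity is unknown, so she also needs unchanged volleys and prevention of LTD by combined mGlu1 and mGlu5 blockade.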